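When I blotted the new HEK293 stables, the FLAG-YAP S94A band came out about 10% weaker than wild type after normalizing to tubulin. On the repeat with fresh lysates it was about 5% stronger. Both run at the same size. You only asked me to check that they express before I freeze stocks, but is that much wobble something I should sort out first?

No, go ahead and freeze them. A band that is 10% weaker on one blot and 5% stronger on the next is well within normal western variation, which can easily reach 10 to 20% from loading, transfer and tubulin normalization. The difference also changed direction, as you'd expect from noise around similar levels. Both proteins are expressed and run at the same size, so you've answered the question, and a third blot wouldn't add anything.

Freeze them while they're healthy and about 70 to 80% confluent. I'd make at least five or six vials per line, with 1 to 2 million cells in 1 mL of your usual freezing medium, or 10% DMSO in serum or complete medium, without selection antibiotic. Cool them overnight at minus 80 °C in a controlled-rate container, then move them to liquid nitrogen within a few days. Bank the empty-vector line at the same passage if you have one.

Handle and label one line at a time, because wild type and S94A look identical on a FLAG blot and a swap would be hard to spot. Keeping a small cell pellet from each lets you confirm identity by sequencing later. This is also a good moment for a mycoplasma test if they haven't had one recently.

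After a week or so, thaw one vial of each to check recovery, keeping the cultures going until then, and add selection back once the cells have attached and are growing. Save both blots with the passage numbers, and record the lines as having comparable expression.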